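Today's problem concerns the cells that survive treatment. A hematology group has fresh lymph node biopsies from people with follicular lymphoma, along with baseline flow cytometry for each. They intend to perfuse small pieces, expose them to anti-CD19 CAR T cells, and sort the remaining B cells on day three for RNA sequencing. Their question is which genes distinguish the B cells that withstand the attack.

Before you sequence survivors, ask what decided who remained. Between ordinary collagen sponges, lymphocytes are flushed away and more of the rest die. Your gene list could partly describe cells that tolerate a bad mount.

So cast four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, omit the sponges, and perfuse once the gel sets. A day later, put CFSE-labeled CAR T cells into the circulating medium, one per tissue B cell. Give matched tissue untransduced cells.

You may object that T cells are larger than the pores. They arrive anyway, by a route we don't know, and B cell numbers measurably fall within roughly two days. Verify that fall against your control, and confirm entry in sections, before paying for sequencing.

Expect the newcomers to be rare, perhaps one cell in a hundred or fewer. A survivor may simply never have met one, so you cannot assume it is resistant or explains relapse. Experience with this system is also limited, so first test retention and viability with each mount on spare tissue.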